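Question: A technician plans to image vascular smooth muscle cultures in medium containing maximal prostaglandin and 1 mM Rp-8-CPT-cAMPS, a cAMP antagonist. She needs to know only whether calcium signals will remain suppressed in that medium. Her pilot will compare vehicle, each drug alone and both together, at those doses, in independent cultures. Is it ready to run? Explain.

Model answer: The pilot tests a downstream response at full drive, where leftover activity can conceal considerable inhibition. Badly impaired bacterial sensor kinases, for instance, can still control a reporter normally. Such concealment is likely here too. This antagonist abolishes phosphorylation evoked by a cAMP analog and partly reduces that evoked by prostaglandin, yet spares maximal calcium suppression, probably because that function has its own reserve.

Concealment misleads only when the result is extended to another readout or dose. The technician does neither. Suppression sustained by reduced kinase activity meets her requirement perfectly well. She should run the four conditions as planned, and use the medium if calcium signals stay suppressed.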